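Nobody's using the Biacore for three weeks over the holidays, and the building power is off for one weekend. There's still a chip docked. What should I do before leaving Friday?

Take the chip out, clean the system and do a full shutdown. Standby won't cover three weeks or the power cut, and buffer left to dry can block the microfluidics. Allow about two hours on Friday.

If the chip is worth keeping, store it at 4 °C with the insert in buffer in a capped 50 mL tube, without touching the sensor surface. Its activity will need retesting afterward.

Dock a maintenance chip and run Desorb and Sanitize with the maintenance kit, as these solutions would ruin your protein surface. Flush with filtered deionized water, then run the Shutdown tool. Follow the prompts for your model, which typically call for water, 70% ethanol and air. Undock the maintenance chip and release the peristaltic pump clamp if instructed.

Remove samples and buffers, empty the waste, and back up your data. Switch off the instrument and computer, then unplug both to protect against surges. Remember that the fridges and freezers may lose power too, so move chips, proteins and EDC/NHS aliquots to units on emergency supply.

When you return, close the pump clamp, prime with fresh water and then buffer, and let the temperature settle for a few hours. Run a System Check before using a valuable chip.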